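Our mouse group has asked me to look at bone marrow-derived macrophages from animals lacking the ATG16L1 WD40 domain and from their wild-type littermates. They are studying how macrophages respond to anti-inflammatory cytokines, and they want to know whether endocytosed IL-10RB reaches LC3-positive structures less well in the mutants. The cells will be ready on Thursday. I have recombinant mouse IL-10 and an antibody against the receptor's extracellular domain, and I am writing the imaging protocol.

A simple cytokine pulse could make these genotypes look alike even if they differ. IL-10 by itself yields very little IL-10RB/LC3 overlap, most likely because each vesicle spends little time in that state. I need a bafilomycin A1 pretreatment to let the overlap build up.

Macrophage people will question this, since bafilomycin inhibits LC3-associated phagocytosis, a familiar WD40-dependent process. I would indeed avoid it as a trap for phagosomes. Not everything that needs WD40 behaves that way, however, and IL-10RB overlap becomes visible under the drug while still depending on the domain.

My protocol has six steps.

1. I run wild-type and deleted cells side by side, using matched stable LC3B expression if transduction is practical.
2. I incubate both in complete medium with 75–100 nM bafilomycin for one to two hours.
3. I chill them and bind the receptor antibody on ice without withdrawing the drug.
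4. I switch to warm medium with bafilomycin plus roughly 50 ng/ml IL-10, taking 30 minutes as my first endpoint.
5. I fix for five minutes in 100% methanol at −20°C and stain LC3.
6. I calculate, cell by cell, LC3-positive receptor vesicles divided by all receptor vesicles. I also record the vesicle count, which WD40 loss can itself reduce.

The drug will crowd the cytoplasm with ordinary autophagosomes. A well without cytokine and a shifted-channel analysis will show how much overlap is ligand-independent or coincidental.

What is known comes from engineered cells with added LC3B, so it may not carry over to primary macrophages. I will vary the exposure in a pilot and keep the briefest one that clearly separates the genotypes. If they never separate, I will call the assay inconclusive. A difference would show altered overlap, but would leave open which membrane bears the LC3.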